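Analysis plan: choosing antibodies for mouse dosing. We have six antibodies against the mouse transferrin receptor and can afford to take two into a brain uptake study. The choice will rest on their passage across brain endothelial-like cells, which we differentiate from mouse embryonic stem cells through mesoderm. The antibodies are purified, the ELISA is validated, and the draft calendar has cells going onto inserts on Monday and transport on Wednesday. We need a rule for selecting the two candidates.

Transport will move to day 7 or 8 after seeding, with ELISA time booked afterwards. A two-day interval suits many human stem-cell models, but these mouse cells take about a week to tighten. On Wednesday, all six antibodies could leak between cells, so the shortlist might reflect insert variation more than transport.

1. We will coat 12-well PET inserts (1 µm pores) with 80 µg/mL collagen IV and 20 µg/mL fibronectin. Laminin-511 can be expected to give less than half the resistance.
2. On day 0, we will seed 1 × 10⁶ strained cells/cm² in mouse brain endothelial medium with 5% serum, 5 ng/mL bFGF and 10 µM retinoic acid.
3. The lower chamber will receive equal parts endothelial and astrocyte-conditioned media with bFGF, retinoic acid, 1.4 µM hydrocortisone and, at seeding only, 10 µM Y-27632.
4. We will change the medium daily, maintaining retinoic acid, and record transendothelial electrical resistance (TEER) as (resistance − blank resistance) × area. Readings near 140 Ω·cm² on day 3 are normal and should rise to 350–400 by day 7.
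5. The observed plateau will fix the final date within days 5–10. Only inserts reading at least 300 Ω·cm² will be used, and a non-transported antibody will serve as the leak control.
6. We will calculate Papp = (dQ/dt)/(A × C₀) from receiver accumulation rate, area and donor concentration, then remove the filter's contribution with 1/Pe = 1/Papp − 1/Pblank, using cell-free inserts for Pblank.

The two antibodies with the highest Pe will advance, provided that both clearly exceed the control. The expected resistances rest on one line in one laboratory, so we will first check the time course in ours, with laminin-211 as an alternative coating. Because the cells have mixed endothelial and epithelial features, the ranking remains provisional until the animals confirm it.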